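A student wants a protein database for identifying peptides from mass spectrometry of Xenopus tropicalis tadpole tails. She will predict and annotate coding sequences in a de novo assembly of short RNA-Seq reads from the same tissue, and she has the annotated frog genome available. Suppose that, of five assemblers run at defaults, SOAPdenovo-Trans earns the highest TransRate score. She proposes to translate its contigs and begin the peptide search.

Question 1. Why is that score insufficient grounds for building the database?

Answer. Whole protein sequences require intact coding sequences, yet TransRate can place a lean, fragmented assembly above one with far more full-length genes. The other standard read-based score, RSEM-EVAL, esteems complete assemblies even when much of their content is duplicated. Across model animals and plants, the two rank assemblers roughly in reverse on average. Her database would thus depend largely on which score she happened to run. The likely explanation is that RSEM-EVAL rewards completeness and charges much less for redundancy.

Question 2. How can she tell whether this affects her assemblies?

Answer. She has to look, because the outcome is not the same in every lab and the scores sometimes point the same way. Her key step is to apply one contig minimum, such as 200 bases, and rank all five under both scores with identical reads. If SOAPdenovo-Trans leads twice, either score will do. If the leader of either ranking lands low in the other, she is affected.

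Question 3. If the rankings diverge, how should she reach a choice?

Answer. She should run rnaQUAST against the genome and count genes almost fully contained in one contig, since adding up several contigs disguises broken genes. The same run counts false joins, which can be plentiful in high scorers of either kind.

Next she should compare redundancy through TransRate's uncovered-base fraction and duplication among BUSCOs, conserved genes normally present once. Fixed limits are unsuitable because real isoforms and paralogs also contribute. BUSCO completeness is no substitute, as it includes duplicated genes.

For annotating proteins, she can try the least redundant of the candidates with the best recovery. Any attempt at clustering belongs on a copy, with both properties measured again, and a poorer RSEM-EVAL score alone should not disqualify it. She should then report both scores and translate the assembly that her recovery and redundancy figures support.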